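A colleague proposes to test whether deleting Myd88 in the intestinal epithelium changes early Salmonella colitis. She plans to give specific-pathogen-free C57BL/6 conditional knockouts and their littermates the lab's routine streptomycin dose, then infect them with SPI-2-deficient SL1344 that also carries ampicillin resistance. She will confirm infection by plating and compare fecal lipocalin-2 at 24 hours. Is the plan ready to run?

Low lipocalin-2 in both genotypes could be misread as showing that epithelial Myd88 is irrelevant, with high plate counts lending false reassurance. After streptomycin, this mutant can colonize densely while barely inflaming even the controls. Ampicillin pretreatment makes day-one lipocalin-2 about 100 times higher. The gap relies on the commensal community and probably reflects its surviving membership more than its size. Her strain is already resistant, so she should substitute 20 mg ampicillin by gavage, 24 hours before infection, in both groups, and confirm colitis in the controls before comparing genotypes.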